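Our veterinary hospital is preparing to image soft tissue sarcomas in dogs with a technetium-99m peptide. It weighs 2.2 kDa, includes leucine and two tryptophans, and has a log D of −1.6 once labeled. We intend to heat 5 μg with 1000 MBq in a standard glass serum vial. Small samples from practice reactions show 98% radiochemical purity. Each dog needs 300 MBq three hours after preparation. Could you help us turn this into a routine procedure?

The biggest risk is that most of your tracer will stay in the vial. A few micrograms of a peptide with hydrophobic residues can lose over 80% to untreated glass. A negative log D does not exclude sticky regions, and your purity result covers only the sampled liquid. Even 20% recovery would leave about 140 MBq at injection, less than half a dose.

1. Obtain silanized glass vials. Do not rely on generic surface binding capacities, which can understate the loss twofold or more.

2. Label 5, 15 and 30 μg in them, using your intended volume and heating. Run your present vial alongside.

3. Assay the starting activity, the withdrawn liquid and the emptied vial, noting the times. Recovery is decay-corrected withdrawn activity divided by starting activity.

4. Calculate molar activity. The amount in nmol is 1000 × μg / molecular weight, and MBq divided by nmol gives GBq/μmol. Your three masses give about 440, 150 and 73 GBq/μmol. For a small dog, draw part of a full batch instead of reducing the peptide in the reaction.

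5. Establish the useful range from biodistribution, recording the peptide mass each dog receives, before considering removal of unlabeled peptide. Tumor uptake can be highest with some carrier, probably because it occupies sites outside the tumor. Too much competes within the tumor.

6. Select a mass with reproducible recovery in that range and confirm it at full scale. Usable activity equals starting activity × recovery × purity × decay factor. With a three-hour decay factor of 0.71, you need recovery of about 45%, plus a margin for syringe residue.

The evidence for the size of the loss is limited, the benefit of each remedy is unquantified, and an optimum in mice may not apply to dogs. If your ordinary vial gives high measured recovery, keep it.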